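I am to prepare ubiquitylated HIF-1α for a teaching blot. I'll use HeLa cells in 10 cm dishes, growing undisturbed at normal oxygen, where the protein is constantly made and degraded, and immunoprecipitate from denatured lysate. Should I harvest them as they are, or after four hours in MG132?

The second option blocks disposal well before I look. That can strand a recycled tag on old targets, starving any reaction that starts later. This is probably why proteasome or p97 inhibitor pretreatment can suppress UV-induced DDB2 ubiquitylation, even while p97 inhibition holds more DDB2 on chromatin. Labs differ on that, so I would check it if I were triggering a burst.

But nothing here starts later. HIF-1α is already being ubiquitylated when the drug arrives, so its conjugates are among those that get trapped. Without the drug, they are destroyed within minutes and I'll have little to show.

I'll give the four hours of MG132, lyse under denaturing conditions, pull down HIF-1α and blot for ubiquitin.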